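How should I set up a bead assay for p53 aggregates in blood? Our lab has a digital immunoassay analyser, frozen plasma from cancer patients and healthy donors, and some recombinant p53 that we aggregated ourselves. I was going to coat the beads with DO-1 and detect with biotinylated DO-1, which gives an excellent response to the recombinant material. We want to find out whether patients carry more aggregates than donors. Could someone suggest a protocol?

Best answer: Keep the DO-1 beads, but try biotinylated PAb240 as the detector, and let real plasma decide between the two.

Using DO-1 twice excludes monomers because it demands two copies of the epitope. Normal p53 forms dimers and tetramers, though, and these are probably why healthy plasma reads nearly as high as patient plasma with that pair. PAb240 needs an epitope exposed by unfolding, so it largely ignores native protein. Your recombinant test cannot reveal this background and will tend to favour DO-1.

1. Run both detectors on at least ten patients and ten identically collected controls.
2. For each, bath-sonicate 20 µL plasma in ice water for five minutes and add 80 µL diluent. Capture for 30 minutes at 30°C. Incubate with 0.3 µg/mL detector, then 150 pM streptavidin-β-galactosidase, for ten minutes each. Wash after every incubation.
3. Keep the pair that separates the groups and puts controls near the blank, even if it is much dimmer. This choice matters most. Afterwards, tune concentrations for signal-to-blank ratio and dynamic range.
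4. Use your recombinant aggregates only as a positive control, because their size and structure vary. Make a calibrator by coupling equal amounts of the two PEG-spaced epitope peptides to 15 nm carboxylated silica particles with EDC and sulfo-NHS.
5. Fit a four-parameter logistic curve weighted by 1/y², and report particle equivalents. Read the detection limit from the blank mean plus 2.5 standard deviations.
6. Check that the separation survives normalisation to total protein, and test extreme samples for anti-mouse antibody interference.
7. Since PAb240 also binds unfolded monomers, confirm aggregates by pull-down and super-resolution imaging with the same pair, comparing cluster sizes with denatured monomer.

The evidence comes from a single centre, so validate any cutoff independently. A high reading establishes neither tumour type nor TP53 mutation status.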